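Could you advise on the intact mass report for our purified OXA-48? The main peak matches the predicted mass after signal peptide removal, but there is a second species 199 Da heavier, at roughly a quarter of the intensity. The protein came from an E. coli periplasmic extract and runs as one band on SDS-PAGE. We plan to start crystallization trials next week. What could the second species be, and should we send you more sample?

My best bet is alternative signal peptide cleavage, leaving two extra residues on some of the protein. This is common in periplasmic expression and wouldn't show on SDS-PAGE. Add up the residues just before your expected cleavage site: alanine plus either glutamine or lysine gives 199 Da, so an OmpA leader would fit well.

If your leader doesn't fit, consider a covalent adduct. Clavulanate can add about 199 Da, but only matters if the protein could have encountered it. The protease inhibitor AEBSF adds 183 Da, so it would need an accompanying oxidation, and I'd expect a +183 peak too. For either, make a fresh prep without the reagent.

There's no need to send more if the leader explains the mass. Otherwise, send about 20 µg with the full construct sequence and a list of buffers and additives, and peptide mapping should locate the modification.

I'd start the trials as planned, since a slightly ragged N-terminus rarely prevents crystallization. An active site adduct would matter more, particularly for ligand soaks, so resolve that first if the leader doesn't fit. Freeze some aliquots from this batch for comparison. If crystals are poor, try a shallow ion exchange gradient, or express the mature protein in the cytoplasm with a cleavable tag to get a uniform N-terminus.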